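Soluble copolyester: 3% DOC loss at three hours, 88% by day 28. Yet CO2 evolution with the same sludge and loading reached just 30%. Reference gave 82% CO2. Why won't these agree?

Most likely the missing carbon is in the solids. DOC loss counts anything leaving solution, and the three-hour sample only excludes rapid adsorption. I'd consider these causes, in order:

1. The polymer slowly sorbed or precipitated, perhaps as hydrolysis removed its degradable segments and left less soluble, often aromatic, fragments.

2. Some carbon became biomass. However, your reference left only 18% unaccounted for, so growth is unlikely to explain a 58-point gap.

3. CO2 was under-recovered. The good reference argues against a general fault, but check for individual leaks, confirm the polymer's measured carbon content, and make sure you acidified and purged at the end.

The quickest check is to hydrolyse the remaining solids, including wall deposits, in alkali and look for the monomers by LC, alongside blank and polymer-spiked sludge. Substantial recovery means retained polymer or fragments. If little appears, measure dissolved inorganic carbon in unacidified liquor and particulate carbon against the blank.

Next time, measure DOC, CO2 and solids carbon in the same vessels, include a poisoned sludge control, and continue to 60 days if CO2 is still rising. That control won't reproduce precipitation caused by enzymatic cleavage, so keep the solids analysis. Meanwhile, report 88% elimination and 30% mineralisation.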